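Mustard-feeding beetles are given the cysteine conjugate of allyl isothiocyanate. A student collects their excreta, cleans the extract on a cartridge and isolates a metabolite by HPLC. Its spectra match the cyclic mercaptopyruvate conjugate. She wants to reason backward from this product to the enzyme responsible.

Recovered product comprises what was excreted plus what formed during handling. A 4-amino analogue can spontaneously yield this hydroxy compound during purification, so missing nitrogen cannot prove transamination.

Exchanging amino for hydroxyl adds 0.984 Da. Therefore, search fresh crude extract by LC-MS that far below the product. Then feed [¹³C₃,¹⁵N]cysteine conjugate. Three carbons add three daltons, so an analogue gaining four has kept the nitrogen, favoring amino-group oxidation. Because the precedent is only sulforaphane in one beetle species, test tissue extracts for oxygen and keto acid dependence before choosing.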